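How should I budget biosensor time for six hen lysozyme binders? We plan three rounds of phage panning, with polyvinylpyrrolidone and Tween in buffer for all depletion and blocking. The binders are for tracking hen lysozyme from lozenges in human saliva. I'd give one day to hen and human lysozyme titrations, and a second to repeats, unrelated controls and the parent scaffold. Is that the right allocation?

Best answer: What could upset a schedule like this is an overlooked homologue in the blocker, because depletion doesn't guarantee the loss of clones that bind it. With milk, you'd need a full extra series for α-lactalbumin, which lysozyme binders can recognise as well as their target even after being panned in it.

Your blocker is a synthetic polymer plus detergent, so it contributes no protein of any fold. In that case priority goes to relatives in the intended samples, and for saliva that means human lysozyme, which you have already chosen.

Book the two days as planned. Use the same orientation and fitting model for both lysozymes, run the unrelated controls at the top concentration, and report Kd(human)/Kd(hen) for each clone.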